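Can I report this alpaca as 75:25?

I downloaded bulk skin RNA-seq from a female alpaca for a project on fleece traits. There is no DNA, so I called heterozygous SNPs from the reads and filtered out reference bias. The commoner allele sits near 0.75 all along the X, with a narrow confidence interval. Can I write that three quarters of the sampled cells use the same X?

Best answer: Not yet. Some public samples are lopsided on their autosomes too, possibly through pooling, contamination or chimerism. Your bias filter, narrow interval and agreement along the X cannot exclude that.

Take the two alpaca autosomes nearest the X in length, and rerun your calling, filtering and fitting with every threshold unchanged. If either folded estimate, meaning the fitted major-allele fraction, is 0.60 or more, discard the sample. If both are lower, you can report roughly 75% of cells sharing an active X. For now, call it X-linked allelic imbalance.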